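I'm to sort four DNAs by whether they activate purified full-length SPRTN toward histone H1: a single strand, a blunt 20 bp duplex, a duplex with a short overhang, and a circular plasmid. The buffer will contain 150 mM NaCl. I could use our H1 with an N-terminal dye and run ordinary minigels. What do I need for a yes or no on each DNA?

The blunt duplex sets my requirements, since it gets SPRTN to clip just 2 kDa or so from C-terminally labelled H1. An N-terminal dye would stay on the big remainder, which might pass for intact protein, though that is untested. I'll put Cy5 at the C-terminal tip, remove free dye, and try Tris-Tricine gels, keeping the front on and scanning entire lanes before staining. Any peptide building up above the no-DNA and inactive-enzyme controls earns a yes. I'll write no only after looking for that peptide.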